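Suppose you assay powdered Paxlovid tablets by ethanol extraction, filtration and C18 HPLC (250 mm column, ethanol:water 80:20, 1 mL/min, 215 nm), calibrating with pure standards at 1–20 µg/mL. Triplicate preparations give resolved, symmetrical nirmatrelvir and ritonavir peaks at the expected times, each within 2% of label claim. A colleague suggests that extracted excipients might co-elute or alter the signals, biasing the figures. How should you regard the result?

What do my tablet extracts contain that my standards lack? Cellulose, silica and inorganic salts mostly stay on the filter, and lactose barely absorbs. Some copovidone, surfactant and stearyl fumarate could dissolve, and 215 nm is unselective, so the suggestion is reasonable. Their absorbance would not cancel against pure standards.

How much would get through, though? Reaching 1–20 µg/mL dilutes the excipients along with the drugs, leaving roughly micrograms to tens of micrograms per millilitre of mostly weaker absorbers. Polar material should run near the solvent front and fatty material at its own retention time. To shift a result by several percent, something would have to absorb appreciably right under a drug peak. Symmetry doesn't exclude that, but both drugs matching their labels would require interference to offset low content or incomplete extraction in each case, which seems unlikely. As for altered response, UV detection has no equivalent of ion suppression, and such dilute excipients should not change the drugs' absorptivity.

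I would accept the result as good evidence that both drugs are present at about label claim, with material excipient bias unlikely. For formal validation I would document specificity and recovery with a placebo or spiked extract, but I see no reason to distrust these figures.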